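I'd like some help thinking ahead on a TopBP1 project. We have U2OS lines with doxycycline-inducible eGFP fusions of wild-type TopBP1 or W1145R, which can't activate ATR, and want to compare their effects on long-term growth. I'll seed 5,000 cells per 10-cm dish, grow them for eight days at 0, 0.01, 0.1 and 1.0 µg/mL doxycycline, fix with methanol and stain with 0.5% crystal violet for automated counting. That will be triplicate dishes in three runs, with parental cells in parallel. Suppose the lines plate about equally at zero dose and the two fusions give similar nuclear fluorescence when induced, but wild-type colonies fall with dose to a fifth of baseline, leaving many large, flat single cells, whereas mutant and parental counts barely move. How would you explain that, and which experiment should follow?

Let's start with what separates the lines. We have the same tag and similar nuclear levels, but only the fusion that can activate ATR suppresses colonies. The parental cells argue against doxycycline toxicity, and the mutant argues against simple protein burden.

Could leaky expression spoil our zero-dose baseline? Some leak is possible, but to matter it would have to impair growth appreciably before induction, and our lines plate about equally. Any modest effect in the wild-type baseline would also tend to shrink the measured drop. It would not create a dose-dependent fivefold loss.

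Now we can check the counting. Putting 5,000 cells on about 55 square centimetres spaces them roughly a millimetre apart. Eight days allows perhaps six or seven doublings, giving colonies roughly half a millimetre across. Some will merge, but that mainly undercounts the healthy dishes and again understates the effect. Merely slower growth could push colonies below the counter's threshold, yet even at half speed we would get about eight to ten cells each. Large, flat single cells instead suggest that division stopped within the first cycle or so while the cells stayed attached and kept growing.

Our likeliest explanation is therefore that excess wild-type TopBP1 drives sustained ATR signalling and a senescence-like arrest, probably through p53 and p21, which are functional in U2OS. Morphology alone doesn't establish senescence, so next we should induce both lines and parental cells, measuring phospho-CHK1, p53 and p21 over the first two days, then EdU incorporation and senescence-associated β-galactosidase at about days four and eight. We should include doxycycline washout and replating, confirming that the eGFP disappears, to test whether the arrest lasts. We expect wild-type cells specifically to become EdU-negative and β-galactosidase-positive and to regrow poorly. A brief, low-dose ATR inhibitor arm should blunt the early p21 rise if the proposed pathway is right.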